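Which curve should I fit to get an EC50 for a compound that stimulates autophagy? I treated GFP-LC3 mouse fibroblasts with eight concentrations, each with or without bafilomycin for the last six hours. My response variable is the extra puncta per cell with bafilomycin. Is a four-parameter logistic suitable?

It may be, but validate those six hours first, because any nonautophagic puncta caused by bafilomycin can distort the curve. Run a bafilomycin and vehicle time course across your compound concentrations, including matched autophagy-null cells with the same reporter. The minimum exposure is when lysosomes are impaired and wild type reproducibly gains puncta. The maximum is when the null's bafilomycin-minus-vehicle difference leaves zero. Choose one time between them, accepting incomplete inhibition, and confirm that the null's change there is too small to matter. If six hours falls outside, repeat the series before fitting.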